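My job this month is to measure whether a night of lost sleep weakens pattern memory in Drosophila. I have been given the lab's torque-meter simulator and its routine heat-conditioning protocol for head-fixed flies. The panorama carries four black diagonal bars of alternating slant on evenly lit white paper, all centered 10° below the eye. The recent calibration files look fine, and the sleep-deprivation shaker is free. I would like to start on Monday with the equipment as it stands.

The low bars make me pause, because patterns at or below eye level on a black background can give almost no memory while flies still discriminate them and avoid the heat. With a black panorama, I would move the centers 10° to 20° above the eye's equator.

This panorama is white, however, and those angles do not transfer. On white, fixation tends to be best about 10° to 20° below eye level. Any memory advantage down there is uncertain, but I have no reason to raise the bars. White has a separate trap, in which high and low bars straddling eye level can draw flies to the lower one regardless of training. Mine all share one height, so that does not apply either. I will keep the drum and follow the routine.

1. I will randomly assign flies of the same age and sex to rested and deprived groups, and verify the sleep loss with activity monitors.
2. I will mount all flies alike, with heads level, and have a colleague code the groups.
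3. I will interleave the groups at the same time of day and record each fly's preference before any heating.
4. I will run the standard training, punishing each slant in half of each group, and then test with the heat off.
5. For every phase, I will calculate (safe time − punished time)/total time. The heat-off test supplies the memory score, and the rested flies should score above zero.
6. I will compare memory scores with a Mann-Whitney test, using one score per fly. I will also examine initial preferences, training avoidance and flight interruptions, since tired flies might simply perform poorly.

If the deprived flies fly and train normally but test lower, I can read that as weaker memory. Nothing needs rebuilding before Monday.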